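Protein loss from a reporter is meant to show how often prime editing has installed a stop codon. Yet simply bringing the editor's DNA-nicking enzyme to the gene can lower the protein, and nobody knows why. A non-targeting guide misses this, so editing looks too efficient. The revealing control nicks but cannot write.

I also read about a light-producing assay for tagged protein in delivery particles. Untagged particles glow too, possibly because their proteins weakly activate the detection enzyme. A buffer blank has no particles, so the tag gets credit for all the light. In both cases the control takes away too much, and the vehicle's effects are assigned to its special feature.

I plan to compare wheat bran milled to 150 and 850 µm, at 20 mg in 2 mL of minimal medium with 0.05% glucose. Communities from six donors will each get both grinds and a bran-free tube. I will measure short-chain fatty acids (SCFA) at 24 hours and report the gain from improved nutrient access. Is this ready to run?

My bran is food carried on a solid, and the bran-free tube lacks both. The solid corresponds to the nicking enzyme or the untagged particle. If it does something that varies with size, I will misread that as nutrition.

The analogy gives me no direction, but it is known that inert particles can modestly raise SCFA, finer ones more, even after a day in 5% glucose. Attachment sites are one unproven explanation. Labs disagree about the effect, so I must check whether it inflates my estimate.

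I will first add washed glass beads in both sizes, at 0, 20, 100 and 500 mg per tube. Unlike an untagged particle, a bead needs fed microbes to give a signal, so all those tubes get 5% glucose. I will compare the fine-minus-coarse gaps for beads and bran within donors, at similar surface area, treating any subtraction as approximate.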